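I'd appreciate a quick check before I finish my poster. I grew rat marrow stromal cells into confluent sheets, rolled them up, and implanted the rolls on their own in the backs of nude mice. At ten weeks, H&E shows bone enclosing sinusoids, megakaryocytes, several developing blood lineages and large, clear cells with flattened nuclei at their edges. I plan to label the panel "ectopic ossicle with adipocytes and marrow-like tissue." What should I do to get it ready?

Keep your label. Clear spaces need perilipin and lipid staining before being named when cells are delivered in Matrigel, because retained gel can resemble fat for weeks. Your sheets were implanted on their own, so that source of confusion is absent and the usual histological reading applies. The mixed lineages and sinusoids also support marrow-like tissue over simple inflammation.

Choose a representative overview, add a scale bar, and include a magnified inset. Point out an adipocyte with its peripheral nucleus, a megakaryocyte and a sinusoid. State in the caption that no carrier was used.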